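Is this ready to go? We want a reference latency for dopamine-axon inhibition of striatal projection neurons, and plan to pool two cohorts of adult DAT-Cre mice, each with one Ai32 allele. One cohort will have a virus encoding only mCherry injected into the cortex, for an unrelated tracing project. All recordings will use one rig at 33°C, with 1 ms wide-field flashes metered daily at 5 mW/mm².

A fading light source could shift your timings, but daily metering covers that.

Merging injected and uninjected animals does resemble a risky kind of pooling, in which one group carries a fixed lag that its scatter never reveals. When some mice get ChR2 from a virus and others from a reporter allele, the reporter currents can be later with no detectable rise in jitter, probably because expression is lower.

That needs two sources of opsin, however, and you have one. Your virus supplies only a fluorescent label, so every axon you stimulate gets its ChR2 from a single copy of Ai32.

Go ahead and pool. Measure from flash onset to current onset on single sweeps, calculate each cell's mean and standard deviation, and report the combined values as your Ai32 reference.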